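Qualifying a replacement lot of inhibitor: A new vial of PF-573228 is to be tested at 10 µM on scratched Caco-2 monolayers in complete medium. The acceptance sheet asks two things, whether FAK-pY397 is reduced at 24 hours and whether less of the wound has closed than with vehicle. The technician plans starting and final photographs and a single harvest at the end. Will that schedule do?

Compare treated and vehicle wells at 24 hours, as planned. Endpoint measurements answer both questions on the sheet.

Extra sampling becomes necessary when a conclusion depends on ERK. This drug can raise phospho-ERK in subconfluent Caco-2 cells in serum, and because the direction differs between labs and systems, anyone making an ERK claim should check it early and late in their own cultures. Here, acceptance rests only on the drug's target and on closure, and both behave in the usual way in Caco-2 cells.

Photograph the same fields at the start and finish. Calculate the fraction closed as the starting gap area minus the final gap area, divided by the starting area. Then lyse the replicate wells, blot pY397 and total FAK, and compare their ratio with vehicle. Expect a lower ratio and less closure with an active lot.

If pY397 is unchanged, check the stock and dilution and repeat the test. If both measures are reduced, accept the lot.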